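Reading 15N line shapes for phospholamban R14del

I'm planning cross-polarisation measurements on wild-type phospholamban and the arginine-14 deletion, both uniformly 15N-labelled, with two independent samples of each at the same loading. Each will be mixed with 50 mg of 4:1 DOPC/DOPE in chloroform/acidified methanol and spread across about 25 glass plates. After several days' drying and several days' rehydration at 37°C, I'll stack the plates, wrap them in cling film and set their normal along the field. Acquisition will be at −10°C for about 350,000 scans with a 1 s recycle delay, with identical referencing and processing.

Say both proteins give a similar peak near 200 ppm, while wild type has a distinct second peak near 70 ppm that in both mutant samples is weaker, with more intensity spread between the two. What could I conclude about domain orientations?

With the normal along the field, amides in a membrane-spanning helix resonate near 200 ppm, and those in a helix lying on the surface resonate near 70 ppm. Your comparison therefore depends on the bilayers being similarly aligned.

Each acquisition lasts about four days, long enough for an imperfectly wrapped stack to lose water, and 50 mg over 25 plates gives many hundreds of bilayers per plate. Could poor alignment mimic disorder? It would also affect the roughly 25–30 transmembrane residues, broadening and draining the 200 ppm peak. Moreover, unoriented amides give a powder pattern that is strongest near 70–80 ppm. Misalignment sufficient to smear the second peak would hardly leave the first unchanged in both mutant preparations. Drying should also be slow at −10°C. A phosphorus-31 spectrum before and after would confirm alignment, but your result already argues against this explanation.

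Uniform labelling also puts arginine side-chain signals near 70–85 ppm. The deletion removes three guanidinium nitrogens out of about twelve, alongside roughly fifteen cytoplasmic helix amides. That could trim the peak by something like 10–15% if all contributed equally, but it would not create extra intensity between the peaks. Likewise, greater mobility can weaken cross-polarisation, so peak areas won't give reliable populations, but simple signal loss would not explain the redistribution.

You could reasonably conclude that the transmembrane helix keeps a similar, roughly upright orientation, while the cytoplasmic domain, which lies largely along the surface in wild type, adopts a broader range of orientations or is less ordered in R14del. That is consistent with weaker surface association in these bilayers at −10°C. The spectra would not give a precise tilt, distinguish static disorder from motion or partial unfolding, or prove that the domain detaches.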